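A plant microscopist would naturally assume that a more transparent leaf reveals more fluorescent cells. Yet rice leaves that are briefly fixed and then chemically cleared can lose their reporter's glow, possibly because the fixative penetrates poorly. One fluorescent protein survives where another of similar colour fades.

Parasitologists meet something similar when they use a protease to let antibodies into schistosome larvae. Tubulin staining often vanishes from nerves, probably because its binding sites are digested, while excretory cilia still shine. In both cases, preparation erases selectively, and the survivors make it look successful.

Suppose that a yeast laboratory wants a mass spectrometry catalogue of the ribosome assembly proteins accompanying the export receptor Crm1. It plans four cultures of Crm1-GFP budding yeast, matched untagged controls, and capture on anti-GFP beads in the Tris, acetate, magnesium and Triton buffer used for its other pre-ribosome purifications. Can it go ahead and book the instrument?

Once again, a treatment is being trusted because other targets tolerate it. The buffer corresponds to the clearing bath or protease, the earlier purifications to the shining cilia, and Crm1's passengers to the invisible nerves. The catalogue could omit whole classes of partner despite plenty of Crm1 on the beads.

The resemblance only prompts suspicion, but the loss is documented. This buffer works for ordinary assembly factors while Crm1 can emerge without any pre-ribosomes, even the early ones containing 35S RNA. The mechanism is unknown, and the remedy is an empirical change of recipe, supported by qualitative evidence.

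The laboratory should lyse in 25 mM sodium phosphate (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM vanadate and 0.5% NP-40, with protease inhibitors, then dilute the detergent to 0.2% for binding. Crm1's cofactor Ran need not be added. Booking should wait until a pilot recovers the known cargoes, pre-40S and pre-60S particles.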